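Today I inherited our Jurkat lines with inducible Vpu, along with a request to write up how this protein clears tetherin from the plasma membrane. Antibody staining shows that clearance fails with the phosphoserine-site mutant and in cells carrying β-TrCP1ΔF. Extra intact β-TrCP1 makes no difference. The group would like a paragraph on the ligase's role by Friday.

Ordinarily I would declare the ligase necessary, yet both interventions obstruct the same motif, and intact β-TrCP1 need not occupy it as persistently. I have only shown that the motif matters.

I'll delete both paralogs, restore β-TrCP2, and calculate induced over uninduced staining for each Vpu variant in every background. Dependence means that wild type loses its advantage over the mutant upon deletion and regains it upon restoration. Persistence after mere knockdown would leave the question open, as some ligase remains. Since other groups disagree, our Jurkats need their own answer.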